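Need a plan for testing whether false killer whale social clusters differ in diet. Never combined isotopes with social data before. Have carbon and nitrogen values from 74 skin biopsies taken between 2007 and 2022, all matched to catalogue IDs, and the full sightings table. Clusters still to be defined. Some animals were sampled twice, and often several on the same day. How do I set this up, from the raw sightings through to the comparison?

Define clusters from sightings alone, then compare isotopes with mixed models.

- Keep good photos of distinctive animals seen on at least five days, checking how many biopsied whales survive that cutoff.
- Calculate half-weight indices with daily sampling periods in asnipe, then run Louvain clustering in igraph. Bootstrap days to check stability. Check well-sampled years separately too, since pooling could hide a merger. If two clusters joined partway through, keep their original labels and note when.
- Lipid-extract or correct carbon values, and apply a Suess correction.
- Model each isotope against cluster, year, season and sex, with random effects for individual and encounter, since same-day companions share meals.
- Compare niche widths in SIBER, using one sample per whale and ideally ten or more whales per cluster.

Before modelling, tabulate encounters by cluster, year and area. If clusters were sampled in different periods or places, baseline differences can mimic diet, so compare overlapping samples or use amino acid nitrogen isotopes.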